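Read hastily, daily images of developing mouse cortex would convince me that presynaptic sites are constantly being replaced. But the labelled spots can move within minutes, and each relocation gets booked as a loss plus a gain. My general note is that equating "doesn't match" with "new" lets mundane discrepancies inflate a count.

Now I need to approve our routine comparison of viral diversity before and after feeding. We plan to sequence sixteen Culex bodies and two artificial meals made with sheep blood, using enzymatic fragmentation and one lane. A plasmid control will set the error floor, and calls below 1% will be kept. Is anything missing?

We also equate mismatch with novelty, over so many observations that slight noise could add up. My moving spot would be a normal base, damaged and then read as a mutation. If that happened mostly in the meals, I'd report too severe a bottleneck.

Separately, I know of limited evidence that bloodmeal RNA picks up excess rare G>U calls in some batches, probably by oxidation in blood. Skipping acoustic shearing doesn't protect us, and our plasmid never meets blood.

I'll approve the plan with one addition: compare all twelve substitution types across meals and co-sequenced bodies at matched depth, without merging G>U and C>A. Any meal with its own G>U excess gets replaced as baseline by an unaffected same-stock meal or the stock.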